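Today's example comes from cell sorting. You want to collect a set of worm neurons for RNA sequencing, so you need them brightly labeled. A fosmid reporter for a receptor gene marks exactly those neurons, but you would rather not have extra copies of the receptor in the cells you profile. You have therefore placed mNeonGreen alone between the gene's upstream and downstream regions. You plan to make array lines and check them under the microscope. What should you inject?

Look at what you left behind in that fosmid. Among other things, you dropped the introns, and introns can determine where a gene is expressed. The case to remember is glb-12. Its flanks work in the somatic gonad only if its native introns come along. Won't the synthetic introns in a fluorescent protein do? No, they raise overall expression without supplying those tissue-specific instructions.

Happily, you can skip the cloning. With glb-12, you simply add three short, purified PCR products to the needle: the first intron, the second and third together, and the fourth. We think they join the array near the promoter.

For your receptor, amplify every intron from genomic DNA and use 2–6 ng/µL of each fragment. Start your linear cassette at 50 ng/µL, as you would a sensor, and add a marker.

Now, this has support from just one gene, so inject with and without fragments. Look at those particular neurons in at least ten animals from several lines, next to the fosmid strain. If the flanks alone suffice, leave the fragments out.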